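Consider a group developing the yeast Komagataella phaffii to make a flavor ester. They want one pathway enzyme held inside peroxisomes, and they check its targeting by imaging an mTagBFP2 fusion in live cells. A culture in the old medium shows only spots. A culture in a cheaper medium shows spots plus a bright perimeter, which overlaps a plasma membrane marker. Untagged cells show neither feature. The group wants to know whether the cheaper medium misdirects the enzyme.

Start from what can contribute light at the perimeter:

Perimeter signal = autofluorescence + enzyme that goes there anyway + fusion that is there because of its tag.

Only the second term answers the question. Untagged cells measure the first. A membrane marker confirms position, which the second and third share. Neither control separates those two.

In Saccharomyces cerevisiae, the third term is visible for many mTagBFP2 fusions and comes and goes between experiments. That evidence is qualitative, comes from one laboratory and does not cover Komagataella, so here it is a possibility to test. If the term varies, subtracting one culture from another will not cancel it.

It follows that we must change the fluorophore while holding everything else fixed. Build a GFP version with identical promoter, linker, terminus and copy number. Merely switching ends would retain mTagBFP2.

It also follows that we need repetition. Image both versions together in both media on at least three days, and keep each day's fraction of cells with bright perimeters separate. An unrelated blue fusion can reveal the third term, but cannot prove it is zero for this enzyme.

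A real effect should survive both the swap and the repeats. Blame the medium only if GFP reproducibly responds too. A perimeter found only in blue indicates a probable tag artifact, and an untested one supports no conclusion about targeting.

None of this settles the identity of the spots. Compare them with markers for peroxisomes and other punctate organelles in roughly 30 cells in each of three replicates. Accept a match when spots share a z-section and more than half their area. For each channel, calculate:

Colocalized fraction = matched spots / all spots.

Unequal brightness leaves some partners undetected, so in that case use the channel with fewer spots. Borrowing the S. cerevisiae guides provisionally, look for over 44% with peroxisomes and under about 5% with other compartments, grouping late Golgi with early endosomes.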